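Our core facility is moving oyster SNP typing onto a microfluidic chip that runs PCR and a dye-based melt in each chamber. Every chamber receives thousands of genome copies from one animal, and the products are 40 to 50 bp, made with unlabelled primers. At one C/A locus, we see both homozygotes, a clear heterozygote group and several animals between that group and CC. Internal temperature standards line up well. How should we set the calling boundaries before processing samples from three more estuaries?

Find out what the intermediate animals are before drawing boundaries. Temperature standards correct differences between chambers, but they cannot correct unequal amplification of two alleles.

On a chip, just as in a tube, a neighbouring variant in so short a target will usually sit beneath a primer. A 5' mismatch seems harmless because the primer still extends and overwrites it. Yet weaker binding to the original chromosome can create an early deficit that later cycles preserve. A heterozygote with a mismatched A chromosome would drift toward CC. With C at fraction p, random reannealing yields 2p(1-p) heteroduplexes, so the early-melting material drops from half at balance to about a fifth at 90:10. No boundary can rescue an allele that disappears altogether.

1. Gather and align sequences from your oyster populations. Avoid variants anywhere under either primer, and hold backup loci in reserve.
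2. Run about two dozen animals drawn from all the estuaries, viewing normalised and derivative traces.
3. Allow one heterozygote shape and up to two homozygote curves, usually 0.6 to 2 °C apart. Flag extra shapes, including your intermediate group.
4. Reload flagged DNA into different chambers to exclude filling errors. Report no genotype where the shape recurs.
5. Off the chip, use flanking primers to sequence around 500 bp centred on the SNP from an intermediate animal, a clear heterozygote and a homozygote. Check both complete primer sites, which the chip product cannot reveal.
6. Discard the assay if either site is variable. For a locus you must keep, use sequencing, or shift the primer and restart validation.
7. Confirm surviving assays with replicates and sequences from every group, including seemingly ordinary homozygotes. Repeat this for each new population.

Little direct evidence shows how often 5' mismatches matter. Their effect probably depends on primer length, mismatch type and annealing temperature, so compare sequenced genotypes with calls made under the chip's own cycling conditions.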